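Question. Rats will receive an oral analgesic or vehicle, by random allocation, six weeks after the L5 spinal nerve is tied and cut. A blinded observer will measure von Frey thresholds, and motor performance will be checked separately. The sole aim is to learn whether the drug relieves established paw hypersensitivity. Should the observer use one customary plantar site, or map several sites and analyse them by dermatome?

Model answer. A long interval separates the lesion from the measurement, and severed axons with living cell bodies can use that time to reconnect. Rat L5 axons can skirt a tight ligature and reach the paw in three to four weeks, so these animals may well have both spared and regenerated input.

That becomes an error when someone credits a response to spared fibers alone. Here, however, nobody is asking which fibers carry the signal. Both groups have had the same operation and the same time for regrowth, and a drug that relieves their hypersensitivity has passed the test whichever afferents are involved. Mapping would add stimulation and labour for a distinction that the aim doesn't require.

Use the customary site, keep it the same in every rat, and compare drug with vehicle as usual.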